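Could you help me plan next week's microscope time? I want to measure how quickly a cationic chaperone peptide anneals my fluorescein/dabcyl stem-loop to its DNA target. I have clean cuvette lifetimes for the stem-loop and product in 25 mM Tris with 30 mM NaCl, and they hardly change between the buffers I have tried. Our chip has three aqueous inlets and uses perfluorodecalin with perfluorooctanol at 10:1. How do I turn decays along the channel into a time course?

A time course fitted straight from your present buffer could report a droplet artefact as annealing. In this carrier, low salt can distort a hairpin's decay even though its cuvette decay is indifferent to salt, so your references would no longer describe the DNA on the chip. The interface is implicated, but the mechanism is unsettled.

1. Change the buffer first. Use 1 µM hairpin in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Supply that buffer through all three inlets so mixing cannot dilute the salt.

2. Record stem-loop and product in droplets and in a cuvette, with and without peptide. Predilute peptide and DNA before combining them to avoid aggregation.

3. Compare the individual components. Aim for amplitude fractions within about 0.03, hairpin lifetimes within 10–20%, the duplex lifetime within about 3%, and a shared fit with reduced chi-squared below 1.1.

4. If they differ, increase salt in both formats until they agree, since 150 mM is a starting value from a single system. Failing that, try a better-passivating surfactant and revalidate. Confirm that your peptide still binds at the final salt concentration.

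5. Run equilibrated samples and check that their decays stay constant along the channel.

6. Now mix the reactants. Time is distance divided by measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, to obtain the product fraction α. Fix both validated references, each with amplitudes summing to one. This assumes that the starting conformers interconvert much faster than they react.

7. If systematic residuals come and go, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across curves. Cross-check with longer stopped-flow traces, because a bright intermediate can pass for product.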